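A hasty reader of platelet results from freshly drawn, citrated blood would decide that calcium is simply bad for the response to the peptide TRAP. Yet after half an hour's rest, calcium beats plain saline. The cause is unknown. What I take from this is that a ranking may belong to the test conditions.

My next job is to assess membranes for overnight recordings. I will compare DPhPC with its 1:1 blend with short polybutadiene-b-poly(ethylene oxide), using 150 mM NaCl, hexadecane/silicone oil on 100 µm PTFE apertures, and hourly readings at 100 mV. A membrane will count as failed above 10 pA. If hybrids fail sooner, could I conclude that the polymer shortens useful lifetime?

I would be ranking two materials at just one setting of a background variable. If their working ranges differ, the loser may merely be the one tested outside its range. For the platelets that variable is delay, and for me it is the oil, with no shared mechanism implied. A hybrid that began near my threshold would look short-lived, and I might discard a useful material.

So I couldn't draw that conclusion. The hybrid reportedly leaks with hexadecane/silicone oil and seals with hexadecane alone, while DPhPC works with either. Waiting rescues the blood, but I have no reason to think it helps here, and re-forming a membrane leaves the same oil behind.

I'll take silicone-free chambers and films, pretreat both groups with 4% v/v hexadecane in pentane, and start timing only after confirming normal capacitance and similar starting leaks in both groups, well below my 0.1 nS failure threshold.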